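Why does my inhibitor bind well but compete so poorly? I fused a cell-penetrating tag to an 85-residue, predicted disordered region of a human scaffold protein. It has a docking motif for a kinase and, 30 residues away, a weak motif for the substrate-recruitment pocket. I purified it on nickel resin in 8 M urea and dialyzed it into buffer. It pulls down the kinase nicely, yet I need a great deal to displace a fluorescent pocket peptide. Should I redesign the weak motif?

The urea stands out, because your fragment has to place two separated motifs on the kinase at once. Local structure may arrange them even when no domain is predicted, and it may not return on dialysis. The docking motif would keep your pull-down working while the pocket stayed largely empty. Remake the protein before redesigning it.

1. Lyse cold with lysozyme in 50 mM phosphate at pH 8, 300 mM NaCl and 10 mM imidazole. Wash the resin with 20 mM imidazole and elute with 250 mM in the same buffer. Avoid urea, guanidine and heat, including during storage. This is the change that matters most.
2. Make two controls identically, one without the weak motif and one with docking inactivated.
3. Measure overall affinity by a method without washes, which magnify differences in off-rate.
4. Determine the pocket probe's Kd with each kinase batch. If it is around 10 µM, try 1 µM probe and 4 µM kinase.
5. Titrate the fragment, read polarization and obtain bound probe B using the free and saturated signals. With total probe L, kinase P and fragment C, free kinase is R = Kd × B/(L − B), bound fragment is X = P − B − R, and the competition constant is Kc = R × (C − X)/X. Fit across the titration.
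6. Compare the constants. With good cooperation, Kc approaches the overall dissociation constant and the deletion weakens binding.
7. Test the old batch alongside. A disproportionate loss of competition points to lost cooperation, whereas less active protein weakens everything similarly. Confirm intact mass to exclude a missing terminal motif.

This explanation rests on limited evidence, with the structure inferred, so the last step is your real test. Cells might refold the fusion, but that needs its own check and cannot help in your assay plate.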